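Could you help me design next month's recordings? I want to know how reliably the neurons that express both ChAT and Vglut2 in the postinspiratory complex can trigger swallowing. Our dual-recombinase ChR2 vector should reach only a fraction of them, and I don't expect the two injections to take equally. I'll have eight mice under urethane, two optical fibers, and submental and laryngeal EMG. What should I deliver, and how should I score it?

Build the session around peak order and pulse length. Mice like yours can respond with a burst in both channels that peaks in the larynx first and grows with the pulse. Scoring by coactivation would count it as a swallow.

1. Put 0.1 cc of water in the mouth for reference swallows, though some mice may not respond. Use the reference for order only, as light-evoked swallows are about a third briefer and sometimes smaller.
2. Set each laser to 0.75 mW. Deliver bilateral pulses of 40, 80, 120, 160 and 200 ms, 25 of each, at random points in the breath.
3. Subtract submental peak time from laryngeal peak time, and graph burst duration against pulse length.
4. Score a swallow when the lag is positive and the burst outlasts short pulses without stretching on long ones.
5. Count transfected neurons on each side and compare them with response type, since scant or one-sided recruitment probably underlies the reversal.

Keep negative-lag responses that scale with the pulse out of your swallow probability, and give them their own column headed "ambiguous."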